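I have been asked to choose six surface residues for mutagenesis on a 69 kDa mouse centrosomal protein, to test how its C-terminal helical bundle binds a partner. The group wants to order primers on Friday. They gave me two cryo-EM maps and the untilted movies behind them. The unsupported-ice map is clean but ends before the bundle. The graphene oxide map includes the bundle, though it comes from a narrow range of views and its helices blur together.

I can't choose exposed residues until I know how those helices pack. Modeling into smeared density could put a buried face outside, and my mutants would then lose binding simply by misfolding. I need more views of the complete protein first.

They may be on disk already. The clean map speaks only for the majority of unsupported particles, and a minority could have kept the bundle while facing in other directions.

I'll begin by processing the graphene oxide images separately and matching views between preparations so that I can recognize the bundle. Next I'll go back to the unsupported stack as it was before anyone cleaned it. The decisive move is to set aside the big classes without a bundle and divide the remainder into more 2D classes, changing the number and repeating until nothing new and complete appears. I'll accept thinly populated classes if both the bundle and secondary structure are visible. A 3D classification would be easier, but may distinguish whole from partial particles less reliably.

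If the two orientation plots complement each other, I'll combine the intact particles, delete duplicates and refine. I'll then inspect angular coverage and directional resolution, and count helices against the prediction. A weakening bundle means I must tighten my selection.

I may need more movies. If I were 30,000 particles short and recovering ten per micrograph, I would request 3,000 untilted micrographs in the thinnest unsupported ice containing particles, on holey gold for consistent quality.

This recovery has been shown for just one protein, so my own yield decides. If it offers no new views, I'll try a small 30–35° collection, accepting the signal loss and expanding only if the classes and map improve.

The primers should wait. Even a complete map may resolve only helices, in which case I'll propose candidate patches and label the residue assignments as tentative.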